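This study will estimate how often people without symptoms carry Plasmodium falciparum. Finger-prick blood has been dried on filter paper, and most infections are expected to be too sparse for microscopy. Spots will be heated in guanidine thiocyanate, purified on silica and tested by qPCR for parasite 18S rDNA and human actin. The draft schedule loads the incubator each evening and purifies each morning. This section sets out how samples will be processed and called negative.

The evening start leaves scarce parasite DNA in hot guanidine all night. At 65 °C, this can cut its recovery thirtyfold or more while human DNA recovery improves. An infected spot would then show good actin and no 18S, just like a true negative.

We will therefore shake spots at 65 °C for one hour, then bind, wash and elute immediately. Batches that cannot be finished that day will stay dry until morning. The buffer will contain 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5.

Every batch will include a blank and a spot at about 2,000 parasites/mL, whose reference Ct we will establish ourselves. If that positive fails, the batch's negatives will be recorded as unresolved and re-extracted, whatever actin shows.

The evidence comes from one laboratory's cultured parasites, so we will validate the procedure on field spots. Any change will be compared with one-hour lysis on at least three low-density spots in duplicate reactions, and judged by parasite Ct.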